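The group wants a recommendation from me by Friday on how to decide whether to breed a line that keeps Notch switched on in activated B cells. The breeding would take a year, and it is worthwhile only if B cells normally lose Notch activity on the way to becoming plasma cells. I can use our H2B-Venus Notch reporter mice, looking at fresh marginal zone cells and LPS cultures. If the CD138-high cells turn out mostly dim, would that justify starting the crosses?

It would not. In LPS cultures from these mice, more differentiated cells are more often dim at equal division number, so I expect that picture anyway. What I cannot do is equate it with lost signaling, because about half of fresh marginal zone B cells are dim while their Hes1 is high. The breeding decision has to rest chiefly on an endogenous target.

I'll begin with fresh spleen, gating CD21-high, CD23-low B cells and noting the Venus-low percentage separately from the median of the bright peak.

For the cultures, I'll load CD43-depleted B cells with a division dye and seed flat-bottom 96-well plates at 5 × 10^5 per well. The medium will be supplemented RPMI-1640 containing 10% FCS and 50 µg/ml LPS. At harvest I'll stain CD138, B220 and dead cells, then tabulate the Venus-low percentage by dye peak and CD138 level. That separates the association with differentiation from ordinary dilution, but gives me no corrected signal.

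Then comes the deciding measurement, on both fresh and cultured cells. They get 10 minutes in 2% paraformaldehyde at room temperature, 10 minutes in ice-cold 100% methanol, and 1 hour of Hes1 staining at room temperature. I'll read Hes1 in dim and bright cells, and across CD138 levels within each generation. Other pathways feed into Hes1, so retention wouldn't prove that Notch is still active, but it would leave our premise unsupported.

Do I need to know why the cells are dim? Differentiation might remove the fusion protein or halt its synthesis, or dim founders might differentiate preferentially. That is unsettled, and the comparison is useful under any of them.

My recommendation will be to hold the crosses for this one experiment. We start breeding if Hes1 falls along with Venus in CD138-high cells at matched division number, and we shelve the line if those cells keep their Hes1.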